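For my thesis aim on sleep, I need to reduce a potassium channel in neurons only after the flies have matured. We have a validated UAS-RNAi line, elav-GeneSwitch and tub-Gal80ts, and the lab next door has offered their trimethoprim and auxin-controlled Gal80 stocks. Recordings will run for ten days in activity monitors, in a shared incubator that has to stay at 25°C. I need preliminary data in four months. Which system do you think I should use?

I'd use elav-GeneSwitch. It works at 25°C, needs only one cross and gives you genetically identical uninduced controls.

- Feed adults aged three to five days 500 µM RU486 for three days before recording, then throughout. Try 200 µM if controls are affected.
- Run experimental, driver-only and RNAi-only flies on both drug and matched ethanol vehicle, about 32 each, since RU486 can itself alter sleep.
- Pilot for leak without drug, which is GeneSwitch's main weakness, by comparing day-1 climbing and baseline sleep with controls. Head qPCR can check knockdown, but non-neuronal tissue can mask leak.

If it leaks badly, switch to the auxin system, allowing time to add a neuronal Gal4 and test auxin's own effects on sleep. Gal80ts needs about 29°C, which rules it out. Trimethoprim-stabilized Gal80-DD only partly represses nSyb-Gal4 at 25°C, so you would have to rear on the drug at 18°C and then wait for washout, and the temperature shift could itself affect sleep.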